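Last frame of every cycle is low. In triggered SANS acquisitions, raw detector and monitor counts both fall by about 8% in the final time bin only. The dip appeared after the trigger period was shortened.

The last bin is almost certainly being cut short by the next trigger. Detector and monitor fall by the same fraction, which points to lost counting time. If the bins add up to slightly more than the new period, the final one closes early. Compare their total, including any initial delay, with the trigger period measured on a scope or from timestamps. You are looking for an overrun of 8% of one bin, such as 4 ms for 50 ms bins. If it is there, reset the widths to fit the measured period.

If the numbers agree, the next candidate is a fixed veto or rearming time at the end of each cycle, which takes a larger share now if you also narrowed the bins. Trigger jitter can do the same by clipping some cycles, and will show as a spread in trigger intervals. For either, end the last useful bin before the veto or the earliest trigger, and let a throwaway bin take up the remainder.

The quickest test is to lengthen the period by a fifth of a bin while leaving the bins alone. An overrun will disappear, as will modest jitter, whereas a veto tied to the end of the bin sequence will remain. If it is still unclear, feed a steady pulser, independent of the trigger, into a spare counting channel to measure each bin's exposure directly.

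Your existing data should be fine. Divide each bin by its own monitor counts, summed over all cycles, and check that the last point falls into line. If the monitor is too noisy, use the true bin durations instead. With event data you can simply rebin against the recorded triggers, and otherwise dropping that bin costs little. Do this before subtracting a cycle mean or fitting harmonics, because a single low bin leaks into every harmonic and can swamp a small signal.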